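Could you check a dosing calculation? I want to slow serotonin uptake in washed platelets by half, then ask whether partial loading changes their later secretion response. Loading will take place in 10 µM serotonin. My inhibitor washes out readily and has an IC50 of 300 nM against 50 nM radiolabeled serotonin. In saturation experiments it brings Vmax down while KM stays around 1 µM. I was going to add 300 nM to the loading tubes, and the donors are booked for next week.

Choose the dose from a new inhibition curve measured at 10 µM serotonin. Your 300 nM may block considerably more than half of uptake there.

During rapid transport, carriers collect in the inward-facing state, which strengthens any inhibitor that prefers it. An apparently steady KM does not exclude this, since KM is poorly determined when uptake is suppressed. If your IC50 fell threefold, 300 nM would inhibit by about 75%, assuming a Hill slope of one. You would then attribute the secretion response to the wrong degree of loading.

Split one platelet preparation and titrate the inhibitor at 0.05, 1 and 10 µM serotonin. Use the loading buffer, keep the preincubation and order of additions identical, and stop while uptake is still linear. Calculate IC50(0.05 µM)/IC50(10 µM) with a confidence interval across independent preparations. An interval wholly above one shows that serotonin increases potency.

Use the IC50 at 10 µM in the secretion experiment. The threefold figure has little evidence behind it, so let your own platelets determine the adjustment.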